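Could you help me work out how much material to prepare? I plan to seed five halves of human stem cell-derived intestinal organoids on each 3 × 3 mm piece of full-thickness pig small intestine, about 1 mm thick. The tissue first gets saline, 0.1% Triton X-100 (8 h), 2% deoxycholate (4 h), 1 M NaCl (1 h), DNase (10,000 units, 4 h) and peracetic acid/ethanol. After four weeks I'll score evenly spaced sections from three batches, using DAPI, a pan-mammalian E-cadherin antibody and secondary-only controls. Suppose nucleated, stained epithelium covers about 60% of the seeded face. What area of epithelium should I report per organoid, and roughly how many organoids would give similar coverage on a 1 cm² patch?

The calculation assumes that all the stained epithelium came from your organoids. A pan-mammalian E-cadherin antibody would also recognise pig epithelium, so could leftover pig cells inflate the 60%? They would have to survive, or at least persist as an intact nucleated sheet, through 12 hours of detergent, high salt, DNase, peracetic acid/ethanol and four weeks of culture. In tissue only 1 mm thick, with the epithelium directly exposed, that is not realistic. Any remnants would be debris or patchy DNA, which would not resemble a layer of cells with intact nuclei and junctional E-cadherin. You can reasonably count that layer as organoid-derived.

Each seeded face is 3 × 3 = 9 mm², so 60% coverage is 5.4 mm² of epithelium. Five halves equal 2.5 organoids, giving 5.4 ÷ 2.5 = 2.16 mm² per organoid, or about 1.1 mm² per half. This is projected area, since it ignores surface folds.

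A 1 cm² patch is 100 mm², so the same coverage means 60 mm² of epithelium. That takes 60 ÷ 2.16, or about 28 organoids, assuming they are of similar size, spaced at the same density and grown for the same four weeks.

Report about 2.2 mm² of epithelium per organoid, and prepare roughly 28 organoids (56 halves) for each 1 cm² patch.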